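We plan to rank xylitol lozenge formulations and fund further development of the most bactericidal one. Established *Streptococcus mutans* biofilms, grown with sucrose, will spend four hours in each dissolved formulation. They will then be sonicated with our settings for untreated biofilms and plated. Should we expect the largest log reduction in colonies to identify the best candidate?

Four hours of xylitol can make such biofilms resist sonication, as is known for one engineered strain, so yours might too. Each clump yields one colony, giving C = rN/m for N viable cells, recovered fraction r and mean viable cells per colony-forming particle m. A tenfold larger m therefore mimics one log of killing.

Inspect suspensions and growth surfaces from every formulation and the control. If clumps or residue persist, try stepwise longer sonication, imaging and plating throughout. Rank only after giving all groups the shortest routine that disperses the toughest without lowering viability, or else change readouts.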